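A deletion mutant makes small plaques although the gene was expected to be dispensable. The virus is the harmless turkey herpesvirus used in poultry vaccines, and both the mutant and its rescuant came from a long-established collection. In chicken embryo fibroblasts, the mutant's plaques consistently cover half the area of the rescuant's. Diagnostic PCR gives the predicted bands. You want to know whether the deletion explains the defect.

The cause may lie elsewhere in the genome. Passage, plaque picking or swapped tubes can leave a mutant and rescuant a dozen or more coding changes apart despite correct bands, and repeating the assay will not reveal this. Obtain whole-genome sequences from the stocks you plated, map them to a common reference and list every variant that they do not share. Blame the deletion if nothing else separates them. If other differences appear, derive a new pair from a single clone, sequence it and repeat the measurement. Until then, report the cause as unconfirmed.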